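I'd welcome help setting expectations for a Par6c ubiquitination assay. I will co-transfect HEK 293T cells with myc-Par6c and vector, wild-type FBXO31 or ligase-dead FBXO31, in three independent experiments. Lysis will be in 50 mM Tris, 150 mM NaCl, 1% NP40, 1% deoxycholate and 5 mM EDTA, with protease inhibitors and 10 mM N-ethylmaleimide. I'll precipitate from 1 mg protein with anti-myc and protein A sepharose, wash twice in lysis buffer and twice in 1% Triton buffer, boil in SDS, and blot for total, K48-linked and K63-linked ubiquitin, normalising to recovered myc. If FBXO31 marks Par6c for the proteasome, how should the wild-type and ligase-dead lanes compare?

Your lysis buffer contains no SDS, so the blot will report ubiquitin on Par6c plus anything that stays bound to it. Lysis and washing in 1% NP40 with 1% deoxycholate should remove many partners, although a tight one, including autoubiquitinated FBXO31, could survive. That would mainly add signal to the wild-type lane, so it would not reverse the comparison you are predicting. It matters only when you go on to claim that the chains are attached to Par6c itself, for which you should boil the lysate in 1% SDS and dilute it tenfold before precipitating.

If FBXO31 marks Par6c for the proteasome, the wild-type lane should show a stronger high-molecular-weight smear per unit of recovered myc with both the total and K48 antibodies. The ligase-dead lane should resemble vector, or fall below it if the mutant competes with endogenous FBXO31. It need not be blank, because other ligases remain active. K63 signal should show no corresponding increase with wild-type FBXO31.

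Expect less myc-Par6c in the wild-type input and precipitate, with normal or raised levels alongside the ligase-dead protein. Because K48-tagged molecules are being degraded continuously, the raw difference in smear may be modest, which makes your normalisation useful. Treating all conditions with about 10 μM MG132 for four to six hours before lysis should sharpen the contrast.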